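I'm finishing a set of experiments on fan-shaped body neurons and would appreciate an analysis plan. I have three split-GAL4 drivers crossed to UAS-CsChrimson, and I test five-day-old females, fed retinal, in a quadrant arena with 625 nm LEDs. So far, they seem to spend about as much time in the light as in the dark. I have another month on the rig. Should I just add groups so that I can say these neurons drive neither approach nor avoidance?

Spend the month running your lines beside an empty split-GAL4 control, because your flies may already be showing avoidance. Flies with enhancerless hemidrivers and the effector can have a repeatable attraction to red light. If yours scored, say, +0.2, an experimental score of zero would mean an effect of −0.2. More experimental groups alone would never reveal that.

**Set the cross today.** Use both empty hemidrivers, preferably at your drivers' insertion sites, and the same CsChrimson stock. Don't borrow an empty conventional GAL4, which can lack the attraction. Flies without retinal are only a supplement.

**Collect fresh groups together.** Give all four genotypes the same rearing, retinal and LED settings, and mix their order each day. Use 30 seconds of acclimation, 30 of light, 30 of rest and 30 with the quadrants exchanged. The exchange deals only with positional bias.

**Reduce each group to one number.** Take (number lit − number dark) / total, averaged across the closing five seconds of the two light periods.

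**Compare with the control.** For each driver, subtract the control mean from its mean. The standard error is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation for each genotype and n its independent groups. Adjust for three comparisons. A reliably negative difference means relative avoidance, and a reliably positive one means relative approach. To claim neither, choose a negligible range now and show that the whole confidence interval falls inside it.

**Check the answer.** Overlay the traces and watch for daily baseline drift. For a hit, seek agreement among drivers for the same cells, ideally on another rig, and image brain and nerve cord. For a null, a proven driver verifies stimulation but supplies no baseline.

The attraction rests on little evidence and has no established cause or standard size. Your control will show whether it matters on your rig.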